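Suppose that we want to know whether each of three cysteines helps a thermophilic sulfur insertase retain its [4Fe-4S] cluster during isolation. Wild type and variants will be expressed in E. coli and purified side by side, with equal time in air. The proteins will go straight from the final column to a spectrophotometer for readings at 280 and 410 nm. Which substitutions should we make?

Oxygen damage is the obvious worry, but exposure is matched, and surviving it is part of the property being measured. A subtler concern is that a slight modification may leave enough function for favourable conditions to magnify. A repressed transposase, for example, can still wipe out a bacterial culture, probably as rare leakage takes its toll over generations. In this insertase, the magnifying step is reconstitution, which probably refills sites missing one cysteine and makes their spectra look normal.

These samples, however, are read directly from the column, the stage at which single substitutions show their clearest spectral defect. The ordinary design therefore serves. Change each cysteine separately to alanine, divide each variant's A410/A280 by that of wild type, and expect a little over half where a ligand has been lost.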